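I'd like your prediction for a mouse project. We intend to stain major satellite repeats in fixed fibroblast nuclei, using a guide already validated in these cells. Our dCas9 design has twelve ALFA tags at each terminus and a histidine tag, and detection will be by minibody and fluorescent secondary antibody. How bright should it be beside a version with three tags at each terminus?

Most people would first ask whether the guide finds its target, but yours is validated. I would look at how much you are attaching to a protein that still has a job to do. Extra binding sites raise the signal only while their carrier keeps working, and a heavy load may cost more than it adds.

Here the carrier is dCas9, and the arithmetic promises four times the signal. I suspect you will get much less. On an abundant plant centromere repeat, twelve tags per end label more weakly than six, with more background, possibly because dCas9 is impaired. If mouse behaves likewise, you could wrongly decide that its satellites stain poorly.

On the plant target, two-layer detection brightens nearly proportionally from three to twelve tags in total, so six per end give about twice the signal of three per end. Short linkers make no measurable difference. Make six per end your first choice, and check it against your two designs at matched protein concentration. Include a no-guide control and compare both absolute focus brightness and nuclear background. If the pattern carries over, six per end should give the clearest foci.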